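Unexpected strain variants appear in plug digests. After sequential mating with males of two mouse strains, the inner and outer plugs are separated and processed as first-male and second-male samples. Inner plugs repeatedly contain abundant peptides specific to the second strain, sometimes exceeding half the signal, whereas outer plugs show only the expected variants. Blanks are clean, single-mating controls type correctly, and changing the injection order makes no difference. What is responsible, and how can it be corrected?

The inner plugs most likely really do contain second-male material. His ejaculate can flow around or behind the first plug, or largely replace it, before setting, so position does not establish ownership. Clean blanks, correct controls and the lack of an injection order effect argue against carryover or mistyping.

1. Confirm it by cutting a few frozen plugs into consecutive segments from the cervical end and digesting surface and core separately. Second-strain signal in cores or distinct pockets indicates infiltration or replacement.

2. Check for transfer during separation, which is less likely at half the signal and should be confined to surfaces. If that is the pattern, rinse and trim the pieces, using a fresh blade for each.

3. Relabel existing samples as inner and outer, and estimate each male's share from several variant peptide pairs. Calibrate against single-mating digests mixed at 0, 25, 50, 75 and 100%, because variants ionise differently. Shared peptides cannot be assigned to either male.

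4. In future trials, homogenise all the plug material together for overall contributions, run both mating orders, and confirm ejaculation counts on video. Keep heavily mixed samples, since excluding them would underestimate replacement.

More careful dissection cannot undo mixing within the female. If pure first-male material is essential, collect it from single matings or stop the second male before ejaculation.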